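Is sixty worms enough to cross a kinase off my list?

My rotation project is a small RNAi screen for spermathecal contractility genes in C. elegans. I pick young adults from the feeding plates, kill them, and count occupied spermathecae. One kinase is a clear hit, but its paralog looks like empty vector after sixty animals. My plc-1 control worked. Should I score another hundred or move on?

Spend that time filming instead. A knockdown can count as normal yet fail most transits once immobilized. Crawling may help squeeze embryos out, though evidence is thin, so extra counting may reveal nothing. Put ten live young adults on 5% agarose with 0.05 µm polystyrene beads, and image each first ovulation at one frame per second until exit or for 30 minutes. Anything unfinished is a failure. Mount empty vector worms likewise, and confirm that nearly all succeed. Cross off the paralog only if its outcomes and timings also look normal.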